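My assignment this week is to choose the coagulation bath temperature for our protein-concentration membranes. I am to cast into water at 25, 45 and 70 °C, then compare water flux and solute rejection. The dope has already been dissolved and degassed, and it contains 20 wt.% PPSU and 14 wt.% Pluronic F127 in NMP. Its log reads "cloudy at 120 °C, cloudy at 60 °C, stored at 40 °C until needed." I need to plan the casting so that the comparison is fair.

That dope has already separated, so differences between sheets could reflect uneven starting material. Warm storage cannot help, because this composition is two-phase from 20 °C to roughly 200 °C. I will remix it gently, homogenize it sealed at about −16 °C, and let it come back only to room temperature. Overnight is my guess for the hold. Once clear, it demixes slowly enough to cast promptly on unheated glass. Its working time is unknown, so I will watch a spare aliquot to confirm that every bath gets clear dope.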